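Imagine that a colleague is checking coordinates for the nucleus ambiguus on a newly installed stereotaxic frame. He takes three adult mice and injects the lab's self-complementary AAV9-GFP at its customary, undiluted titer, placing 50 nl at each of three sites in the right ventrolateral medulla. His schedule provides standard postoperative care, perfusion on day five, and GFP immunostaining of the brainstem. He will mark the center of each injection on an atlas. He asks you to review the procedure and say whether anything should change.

Match the center of each injection carefully to its atlas level, since that is the measurement on which the coordinates will be accepted or corrected. The procedure can stay as written.

AAV in the mouse ventrolateral medulla can cause sudden toxicity two to three weeks after delivery. That matters when animals are kept three to four weeks for axon tracing, and it is why those experiments start with diluted virus and include daily observation throughout. These mice will be perfused on day five, well before that period begins. His customary titer and ordinary aftercare suit the job.

The work runs as follows.

1. Anesthetize each mouse, provide the approved analgesia, and level the skull in the new frame. A small tilt can move the pipette well off a target this deep.
2. Zero on the usual landmark and write down the coordinates, so that any miss can be turned into a correction.
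3. Deliver 50 nl at each of the three sites, spaced 300 µm apart rostrocaudally. Leave the pipette in place for five minutes before each withdrawal to limit backflow along the track.
4. Close the incision, keep the mouse warm until it is moving about, and give the normal postoperative care.
5. Perfuse on day five. Mark one side of the brainstem, cut serial coronal sections, and keep them in order.
6. Immunostain for GFP as planned, which helps to reveal early expression around the injection sites.
7. Find the pipette tracks and the center of each labeled patch. Measure their offsets from the nucleus ambiguus along all three axes.

If the three brains show a consistent offset, he should shift the coordinates by that amount in the opposite direction. If the injections are centered on the nucleus, he should record the coordinates as correct for the new frame and use them.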